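A binding assay sees exposed sites, so a covered target passes for a missing one. That connects two things I've been reading.

Some protein assemblies hold together in the detergent used for western blots. An attached modifier such as SUMO can then escape its antibody, even while other antibodies find the band. Prolonged treatment in concentrated loading buffer separates the subunits and exposes it.

Likewise, a purified dimer on a binding sensor can ignore a real partner, probably because the contact surface faces inward. A short acid pulse removes one subunit, and the partner can bind.

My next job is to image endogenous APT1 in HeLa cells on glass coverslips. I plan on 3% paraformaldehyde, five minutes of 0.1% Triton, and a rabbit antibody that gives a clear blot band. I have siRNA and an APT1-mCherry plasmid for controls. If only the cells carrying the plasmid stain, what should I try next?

I'd be asking a reagent that recognizes denatured protein to find it fixed among its neighbours. Anything packed against its site would lower the signal with no loss of protein. My epitope would probably be in the position of that hidden SUMO, and I could waste weeks on gentler detergents, believing that I'd washed APT1 away. Both readings suggest opening the structure, though unlike those samples, mine must still look like a cell afterwards.

The particular treatment for APT1 replaces Triton with 5% SDS, 10 mM Tris and 1 mM EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes. It can reveal a mainly mitochondrial signal. I won't tune it to match the fusion, whose Golgi and plasma membrane pattern is apparently the tag's doing. Since other labs have mixed results, I'll run both treatments with and without siRNA, check cell retention and mitochondrial shape, and accept only staining that disappears on knockdown.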